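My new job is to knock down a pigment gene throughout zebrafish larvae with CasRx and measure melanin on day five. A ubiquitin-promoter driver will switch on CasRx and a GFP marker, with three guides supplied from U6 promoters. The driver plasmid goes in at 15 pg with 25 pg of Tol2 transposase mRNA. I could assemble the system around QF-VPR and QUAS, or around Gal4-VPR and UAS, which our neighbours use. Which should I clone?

Either way, the switch itself will be present in most tissues for days. An accessory protein expressed on that scale can have effects of its own, and how well it turns on its target says little about how well the host bears it.

My two switches would look about equally good from GFP in the first hours. By day five, though, this dose of integrated Gal4-VPR leaves essentially nothing alive, whereas most embryos tolerate QF-VPR. I would lose the melanin measurement and might blame CasRx or my guides. QF's bad reputation comes largely from a middle domain that QF-VPR lacks. With VPR shared, the difference seems to lie in Gal4's DNA-binding domain, for reasons unknown.

I'll clone QF-VPR, since extra injections would not rescue the Gal4 version. It too is toxic at high doses, so I'll try 1, 3, 7.5 and 15 pg with transposase and follow health through day five. Expression weak enough to be harmless may also be too weak for CasRx knockdown, so I'll choose the dose at which healthy larvae show both bright GFP and a real fall in the target transcript.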